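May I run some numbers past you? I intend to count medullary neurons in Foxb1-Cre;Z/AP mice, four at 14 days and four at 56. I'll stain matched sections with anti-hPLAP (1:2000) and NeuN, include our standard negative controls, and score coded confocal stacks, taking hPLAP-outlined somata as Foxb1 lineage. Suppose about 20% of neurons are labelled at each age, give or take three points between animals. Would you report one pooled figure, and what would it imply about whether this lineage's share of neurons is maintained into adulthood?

My first thought is whether an hPLAP outline really means recombination. Z/AP places a lacZ and transcriptional stop cassette ahead of hPLAP, so leak should be slight, and antibody detection avoids the endogenous phosphatase activity that troubles histochemistry. To matter, false labelling would need to affect several percent of all neurons. That would be obvious in Cre-negative Z/AP sections, which I take your standard controls to include, so clean controls would settle it for me.

Next I ask what differs between the ages besides lineage survival. Somata grow, neuropil expands and neuronal density falls. Dividing by NeuN-positive cells in the same stacks cancels the general expansion. Labelled processes around an unlabelled soma, or unequal growth of the two populations, would not necessarily cancel. However, confocal stacks let you follow an outline around the cell and count each nucleus once, so I would expect any remaining age bias to be small.

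I also wonder whether new recombination could hide a loss, since the label is permanent and cumulative. That would require substantial late recruitment to balance substantial selective death. Medullary neurogenesis and most developmental neuronal death are over by day 14, so I find that coincidence unlikely.

I would therefore report about 20% across the eight mice, with the two age means shown alongside. Taking three points as the standard deviation between animals, the pooled 95% interval is roughly 17.5 to 22.5%, and the age difference is about zero, plus or minus five points. This supports the labelled lineage keeping its share of NeuN-positive medullary neurons from two weeks into young adulthood. It argues against a change larger than about a quarter of that share, while leaving smaller shifts and absolute neuron numbers undetermined.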